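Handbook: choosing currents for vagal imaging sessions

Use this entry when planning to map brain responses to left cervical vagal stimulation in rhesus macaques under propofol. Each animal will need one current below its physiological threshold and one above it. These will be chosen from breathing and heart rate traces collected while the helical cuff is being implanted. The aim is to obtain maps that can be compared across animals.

A threshold taken from a hurriedly placed cuff may yield a "vagal" map that includes sympathetic stimulation. The left sympathetic trunk usually neighbours the vagus in rhesus macaques, and a minority have the two merged.

1. Trace the trunk beside about 3 cm of freed vagus. Losing sight of it suggests merging.
2. Separate the nerves before cuffing. Gently open the sheath only if they are merged, as this can harm fiber bundles.
3. Confirm by eye that all coils exclude the trunk. Normal-looking traces cannot establish this.
4. During spontaneous breathing under propofol, give 30-second biphasic trains at 30 Hz and 100 µs per phase, resting at least 30 seconds. Slowing takes about 15 seconds to begin, so watch the full train.
5. Increase current within 0.2–2 mA until breathing slows, typically from about 1 mA. Use this as the threshold, because heart rate changes very little.
6. If the heart speeds up, look for enclosed sympathetic tissue, which on slender evidence can have that effect. Reseat and retest before closure, then choose both imaging currents from the new threshold.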